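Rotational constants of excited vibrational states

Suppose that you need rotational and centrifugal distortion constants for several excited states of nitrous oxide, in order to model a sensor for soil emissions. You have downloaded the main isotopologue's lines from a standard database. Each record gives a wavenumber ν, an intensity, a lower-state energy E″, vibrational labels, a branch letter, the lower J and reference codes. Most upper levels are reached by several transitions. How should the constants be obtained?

Most people would average E″ + ν for each upper level and fit the averages against J′(J′ + 1). However, J′ comes from the branch letter, which can be wrong on many lines whose positions, intensities and lower states are sound. Each such line enters a group roughly 2BJ away or more, about 25 cm⁻¹ here at J = 30. Even medians can fail, so audit the labels first.

Trace the parent list through the reference codes. Pair fully assigned lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, using common temperature and abundance conventions. Leave branch, upper J and upper parity out of the match. Where the labels disagree, choose the allowed J′ among J″ − 1, J″ and J″ + 1 whose trusted energy reproduces E″ + ν. Correct branch and parity, keeping the originals. Only then average and fit, omitting purely calculated positions.

The evidence for this fault is narrow and concerns another molecule. Count your own disagreements, and use the supplied labels if these are negligible.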